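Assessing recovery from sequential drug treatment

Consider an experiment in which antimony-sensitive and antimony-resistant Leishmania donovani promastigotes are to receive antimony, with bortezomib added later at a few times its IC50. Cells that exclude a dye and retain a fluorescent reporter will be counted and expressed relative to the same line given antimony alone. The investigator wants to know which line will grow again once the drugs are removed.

These scores can rank the lines backwards. The sensitive line stains well but mostly fails to regrow within three weeks, while the resistant line appears nearly dead and regrows. Wash independent cultures for every line, dose and schedule, including controls, and inspect them weekly in drug-free medium. Calculate the fraction regrown at day 21, then keep negatives for six to eight weeks. Growth during that extension would change a suspicion of lasting failure into a finding of delay. Rank the lines by the fraction regrown on a stated day.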